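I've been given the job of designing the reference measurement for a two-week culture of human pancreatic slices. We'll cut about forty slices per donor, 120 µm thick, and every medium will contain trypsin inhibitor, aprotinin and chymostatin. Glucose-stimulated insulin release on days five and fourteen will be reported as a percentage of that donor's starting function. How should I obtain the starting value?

Most people would first fear that the pancreas will digest itself, but the inhibitors already address that. I'm more interested in the fact that the start of this experiment coincides with its most violent step. Cells answer force and foreign material quickly, so an early reading can capture that answer instead of their usual state. Plant biologists face this when they use Agrobacterium to put reporters into cotton: inoculation stirs up wound genes, and can colour the promoter activity they hoped to observe.

My disturbance is the slicing, and its particular effect is to lower the stimulation index. A reading taken that day would shrink the denominator of every later percentage. I'd undersell the donor and oversell the culture, perhaps even claiming that it improves on the original tissue.

The loss of glucose responsiveness after cutting is temporary, probably reflects stress, and seems to outlast ordinary washing. I'll therefore take the starting value after about 24 hours of well-oxygenated culture. Slices will go onto coated, gas-permeable 35 mm dishes, three in 1 mL, at 30 °C, with medium changes every 8–12 hours. Next day I'll shake them for 60–90 minutes in 3 mM glucose at 37 °C, flush for 90 minutes, and record the response to 16.7 mM glucose as my reference.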